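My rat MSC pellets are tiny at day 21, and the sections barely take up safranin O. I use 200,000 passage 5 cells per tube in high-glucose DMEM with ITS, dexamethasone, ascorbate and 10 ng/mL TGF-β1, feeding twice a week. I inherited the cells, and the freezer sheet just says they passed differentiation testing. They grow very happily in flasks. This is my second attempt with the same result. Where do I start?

Start by suspecting the cells. Rat MSCs can lose chondrogenic capacity by passage 5 while growing happily, and "passed" may mean only bone and fat. Get a proven batch or fresh marrow cells at passage 2 to 3.

Your recipe also lists no proline, which DMEM lacks. Add 40 µg/mL, plus 1 mM pyruvate if absent. Feed three times weekly, adding 50 µg/mL ascorbate-2-phosphate and freshly thawed TGF-β1 each time.

Then pellet both batches, with and without 100 ng/mL BMP-2, which often helps rat cells. At day 21, stain alongside native cartilage to exclude a staining fault.

If only yours fail, replace them. If both fail, try a new TGF-β1 lot. If BMP-2 rescues yours, keep it in the recipe.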